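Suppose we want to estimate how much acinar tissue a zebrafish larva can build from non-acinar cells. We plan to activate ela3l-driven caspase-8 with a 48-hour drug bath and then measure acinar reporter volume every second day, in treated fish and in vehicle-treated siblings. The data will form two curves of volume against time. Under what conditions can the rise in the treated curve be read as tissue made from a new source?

Write the measured volume as V = S × g + N + D. Here S is the acinar volume that survives treatment, g is its subsequent fold growth, N is tissue from other cells, and D is fluorescent debris.

Clearance continues after washout, so D shrinks with time. Two to four days afterwards, V divided by the age-matched control volume gives a fair measure of the remnant.

That leaves V ≈ S × g + N, one measurement with two unknown contributions. Subtracting the initial remnant does not isolate N, because g is unknown. We must make S as small as possible.

Age at treatment gives us that control. Dosing at 5–7 days post fertilization leaves S near a twentieth of normal, and just two doublings would quadruple it. Dosing at 7–9 days brings S virtually to zero, which makes N the likely source of the rise. Lineage tracing is then needed to assign any share to rare survivors.

We therefore apply 5 µM AP20187 on day 7 and wash it out on day 9.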